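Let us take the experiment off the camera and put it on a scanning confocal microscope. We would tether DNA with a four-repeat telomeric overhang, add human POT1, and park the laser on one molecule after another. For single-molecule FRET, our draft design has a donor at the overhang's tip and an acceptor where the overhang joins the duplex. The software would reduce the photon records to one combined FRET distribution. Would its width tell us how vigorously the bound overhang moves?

Put the acceptor 4.5 base pairs inside the duplex, and keep each molecule's time record. With human POT1 on four repeats, that placement roughly doubles the largest upward swings compared with the junction. Even then, the combined distribution looks like a steady low peak while more than half the molecules fluctuate. Counting photons won't help if you throw away their order.

So rinse out free protein, bin at 100 ms, and read a few hundred traces for brief acceptor rises with matching donor dips. Measure them from that construct's bound baseline. To establish that POT1 stays on, compare bare DNA, check that fluctuations are unchanged across 1–50 nM free protein, and see that the bound signal survives 30 minutes with ten-fold excess competitor DNA.

A question at the back? "Why is it bigger there, and do we need to know?"

Probably the tip loops back nearest that spot, though dye orientation or surroundings could also be responsible. You would need a dye swap or anisotropy measurement before claiming a location. You get the larger signal whichever explanation holds, so order the inner label.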